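A hasty reader takes rising nitrite in a dilute benzene-degrading culture as proof that benzene is disappearing. It can rise while the benzene is untouched, probably because other microbes use vitamins in the medium first. Only measuring benzene shows when degradation begins.

Silicone sheets that sample pollutants in tissue also absorb fat, whose pollutant load inflates the result. Fat uptake varies among organs, possibly with the kind of fat, so each sheet needs its own correction. Both signals have a second source that can't be assumed constant.

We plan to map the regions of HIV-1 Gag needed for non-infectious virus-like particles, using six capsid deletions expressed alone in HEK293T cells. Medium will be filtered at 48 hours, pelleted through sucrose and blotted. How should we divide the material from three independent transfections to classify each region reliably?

Spending it all on blots would replicate an ambiguous total. Like nitrite, pelleted Gag can appear without the process of interest, probably on shed membranes. Like fat uptake, that contribution may vary among samples, and empty vector can't reproduce it. Required regions could be scored as dispensable three times over. No weighing corrects for this: a defective mutant can give a strong band with no recognizable particles, so microscopy needs its share.

1. Include full-length Gag and empty vector in every transfection.
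2. Split each harvest's cells between lysate and fixation, and save some pellet.
3. Report mutant pellet/lysate, relative to full-length, as release of pelletable Gag.
4. Examine every mutant by thin-section electron microscopy, even those releasing normally. Image the pellet if the readouts disagree.
5. Call a region dispensable only when you see spherical buds and free shells, roughly 100 nm across.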